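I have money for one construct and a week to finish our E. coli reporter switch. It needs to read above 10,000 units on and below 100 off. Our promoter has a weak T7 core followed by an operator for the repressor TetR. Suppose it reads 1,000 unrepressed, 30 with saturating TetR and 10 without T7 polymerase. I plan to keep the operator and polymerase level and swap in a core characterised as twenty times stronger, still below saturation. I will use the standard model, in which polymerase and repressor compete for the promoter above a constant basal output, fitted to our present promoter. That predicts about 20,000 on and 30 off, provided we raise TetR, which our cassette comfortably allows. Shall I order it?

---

Let's see whether the model accounts for the three numbers you already have. Without polymerase you read 10, so the unrepressed T7 contribution is 990. Twenty times that, plus background, is about 19,800. You say the stronger core remains below saturation, so I have no real quarrel with the on state.

The off state is more interesting. In a pure competition model, enough TetR drives the output down to the basal level. To predict 30, the fit must be treating all 30 as a constant floor. But removing polymerase gives 10, so 20 of those units depend on T7 polymerase and persist despite saturating repressor.

Could more TetR remove them? Not if saturating means that the response has already plateaued. Could they come from T7 transcription starting elsewhere on the plasmid? That would leave them unchanged by the swap and rescue your prediction, but T7 polymerase is very selective and you mention no second promoter. Could the difference be noise? Possibly, though I would not stake the only construct on a threefold difference being unreal.

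The likeliest reading is that about 2% of transcription from this core gets through even with the operator occupied. That leak should grow with the core. Twenty times 20, plus 10, gives about 410 off, which is four times your limit.

Would an intermediate core work? Reaching 10,000 takes just over a tenfold increase, which already gives about 210 off. You need better than a hundredfold range, and this arrangement gives about fiftyfold on the T7-dependent signal, whichever core you choose. The repression itself has to improve, cutting the leak at least fivefold with the strong core.

Putting the polymerase under TetR control as well would do that most plausibly, because less polymerase in the off state multiplies the repression you already have. Its induced level would need to match today's.

So no, I would not order the simple swap, which I think will probably fail. Spend the money on one construct combining the stronger core, the existing operator and TetR-repressed polymerase expression.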